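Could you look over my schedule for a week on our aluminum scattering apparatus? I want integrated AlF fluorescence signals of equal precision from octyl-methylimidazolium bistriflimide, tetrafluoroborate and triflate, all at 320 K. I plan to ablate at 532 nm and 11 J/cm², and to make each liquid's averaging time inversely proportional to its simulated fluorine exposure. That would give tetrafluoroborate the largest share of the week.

Give the largest share to triflate. Exposure is a poor guide across these anions: tetrafluoroborate roughly equals bistriflimide in signal with only a third to a sixth of the exposure, while triflate is 10–15 times weaker than bistriflimide.

Move the comparison to about 42 J/cm². That roughly triples the two strong signals and makes triflate quantifiable, though you may sacrifice surface sensitivity.

On the first morning, alternate each salt with the bistriflimide and compare its integrated signal ratio with the simulated exposure ratio. Keep the prediction wherever the two are close, and otherwise use the measurement. A tenth of the signal needs about ten times the shots when signal counting noise dominates, and about a hundred times when steady background noise does. Any later claim about surface exposure will need a separate probe, such as low-energy ion scattering.

Is this certain to get you equal precision within a week? No. Triflate remains weak at high fluence, and your own noise determines the time required. Run the paired checks first, then divide the remaining days according to those results.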